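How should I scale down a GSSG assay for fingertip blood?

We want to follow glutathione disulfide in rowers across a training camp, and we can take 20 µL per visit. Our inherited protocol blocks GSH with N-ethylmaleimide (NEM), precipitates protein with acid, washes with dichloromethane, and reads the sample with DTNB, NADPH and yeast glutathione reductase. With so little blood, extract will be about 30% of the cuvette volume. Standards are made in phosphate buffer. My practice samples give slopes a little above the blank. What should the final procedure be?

Best answer: Replace the dichloromethane with 1-octanol. NEM inhibits the reductase and has to go, but dichloromethane costs about half the cycling rate, probably because some dissolves in the aqueous layer and inhibits the enzyme too. Against your buffer standards, samples would read about twofold low. Extracting the standards corrects that bias but leaves the signal weak. Chloroform and ethyl acetate are worse. Octanol barely dissolves in water and preserves about 95% of the rate.

1. Immediately dilute the blood tenfold in hypotonic buffer with 2–2.5 mM NEM. Wait two minutes, avoiding long exposure because NEM slowly modifies GSSG.
2. Add trichloroacetic acid to 1.5–2% and centrifuge. Acids inhibit even after neutralization, and this one is comparatively mild.
3. Shake 150 µL of supernatant with 750 µL of octanol for two minutes. Spin for 30 seconds at 10,000 × g and discard the **upper** layer.
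4. Repeat twice. Each round removes about 80% of the NEM, so 2 mM falls to about 16 µM. No evaporation is needed.
5. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Confirm the pH on a mock extract.
6. Add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final, and record A412 for two minutes.
7. Subtract the blank slope and divide by the calibration slope from identically processed standards. Correct for dilution or normalize to hemoglobin.

Keep everything at one temperature, use at least 15 µL of blood, and check linearity with each enzyme lot. Aim for the lowest standard to run at least three times as fast as the blank.

The solvent evidence is limited, so compare a fully processed standard with GSSG in plain buffer. If it is much slower, test acid alone, then acid plus solvent, then both with NEM.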